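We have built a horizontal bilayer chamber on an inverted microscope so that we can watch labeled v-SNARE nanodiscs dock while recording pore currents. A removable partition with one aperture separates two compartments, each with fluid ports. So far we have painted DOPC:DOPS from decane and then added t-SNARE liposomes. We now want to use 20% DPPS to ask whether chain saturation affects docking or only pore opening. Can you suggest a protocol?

Signals from a painted bilayer report on the lipids that the solvent delivered, which need not match those you weighed. Decane dissolves little DPPS, whatever the chamber's orientation, so both your images and currents could come from a membrane deficient in it. Keeping DOPS would leave saturation untested. Hydrated lipid can, however, form a bilayer with decane's help, so reverse the order of addition.

1. Prepare 30 mM lipid in pure water. For 2 mL at 80:20, use about 37.7 mg DOPC and 9.1 mg DPPS.
2. Take 5 µL and add 1 µL of t-SNARE liposomes containing about 400 nM protein and 400 µM lipid. No further protein delivery to the bilayer is required.
3. Lay the partition flat, pipette the mixture onto its aperture, and desiccate under vacuum for one hour.
4. Assemble the chamber straight away, loading the trans compartment with 10 mM KCl, 25 mM HEPES, pH 7.4.
5. Apply just enough pressure through a trans port to drive some buffer through the dried deposit.
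6. Load the cis compartment with 100 mM KCl, 25 mM HEPES.
7. Stroke the reopened aperture with a fine brush bearing decane and no lipid, and monitor capacitance as the film thins.
8. Perfuse the cis side to carry off stray lipid and protein. Introduce nanodiscs when the current is quiet, and use less t-SNARE next time if pores overlap.

Build your DOPS reference membranes through these same steps, or a docking difference could simply reflect handling.

This procedure is adapted from cups, so establish that unplugging and resealing work in your chamber. The film contains residual decane, and its final DPPS fraction is unmeasured. Test it with synaptotagmin nanodiscs and 0.5 mM free calcium. Synaptotagmin-1 should yield larger, steadier pores only in DOPS, whereas synaptotagmin-7 should keep pores open roughly ten times longer even in DPPS.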